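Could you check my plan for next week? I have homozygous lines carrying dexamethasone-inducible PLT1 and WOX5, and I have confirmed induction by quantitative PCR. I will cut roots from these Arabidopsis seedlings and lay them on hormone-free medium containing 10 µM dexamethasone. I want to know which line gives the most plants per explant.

Regenerants arise when dexamethasone enters the tissue and activates PLT1 and WOX5. In stable tomato lines, supplying it throughout the medium produces masses of arrested globular structures, so an alginate bead loaded at 10 µM is placed on the upper leaf surface instead. Your explants are Arabidopsis roots, which do regenerate on dexamethasone medium, so go ahead as planned. Either keep them on 10 µM continuously or transfer them to inducer-free plates after five to seven days. Use one schedule for all lines, include solvent controls, and compare plants per explant.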